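Can a control do the treatment's job? Narcoleptic mice have sudden spells of immobility, which a drug infused into the brainstem might suppress. Yet implanting the tube and infusing solvent alone can nearly abolish the spells, possibly through stress, leaving little for the drug to remove. Any reference that moves the outcome the way the treatment does makes the treatment look weak.

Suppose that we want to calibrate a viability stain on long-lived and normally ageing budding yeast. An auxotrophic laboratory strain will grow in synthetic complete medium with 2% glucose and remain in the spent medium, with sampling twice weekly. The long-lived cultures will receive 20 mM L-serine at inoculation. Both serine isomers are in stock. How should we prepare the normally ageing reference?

D-serine is attractive because it matches the supplement without serving as the nutrient. But that choice would define normal by a heavily treated culture, and whatever the treatment contributed would vanish from the comparison. D-serine corresponds to the solvent infusion, and unsupplemented yeast to the mouse before surgery. If the reference also lives longer, the two standards move closer together, and a good stain could seem insensitive.

Under these conditions, it does live longer. D-serine has no detectable effect at 5 mM but extends lifespan at 10–30 mM, though less than L-serine. The reason is unknown: it cannot replace L-serine nutritionally, and at 10 mM it leaves medium pH unchanged.

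Use unsupplemented cultures as the reference. To learn how much of the benefit is specific to L-serine, run both isomers beside them at 5, 10, 20 and 30 mM. At each dose, calculate L minus untreated, D minus untreated and L minus D, with confidence intervals.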